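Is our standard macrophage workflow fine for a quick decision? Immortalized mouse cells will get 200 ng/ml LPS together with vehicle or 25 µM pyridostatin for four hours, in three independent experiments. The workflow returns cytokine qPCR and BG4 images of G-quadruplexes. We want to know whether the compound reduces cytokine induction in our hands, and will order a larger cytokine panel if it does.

Best answer: Most people would ask about toxicity, but these cells tolerate 25 µM for four hours with LPS.

What catches my eye is an endpoint image of an unstable structure in doubly treated cells. One treatment can obscure the other's mark by altering how that structure comes and goes. Indeed, simultaneous LPS can flatten pyridostatin's BG4 response, by a mechanism still unknown. Anyone trying to demonstrate stabilization would be misled, and would need ligand versus vehicle without LPS.

Your images may well be flat, but your decision doesn't use them. Cytokine suppression persists under co-treatment, and qPCR measures it directly.

Run the workflow unchanged. Compare cytokine transcripts between the two LPS groups within each experiment, and order the panel if pyridostatin consistently lowers them.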